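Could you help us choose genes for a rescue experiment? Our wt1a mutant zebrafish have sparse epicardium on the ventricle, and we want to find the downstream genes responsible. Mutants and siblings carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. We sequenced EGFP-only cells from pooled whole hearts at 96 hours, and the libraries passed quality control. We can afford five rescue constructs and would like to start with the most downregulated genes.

A quick top five could spend your constructs on genes that merely distinguish two heart regions. Part of the ventricular epicardium is faintly mCherry-positive, so your gate removed it and probably enriched outflow tract cells. Loss of wt1a reduces ventricular coverage while apparently sparing the outflow tract, which could skew the mutant pools further.

1. Start with imaging, since the size of the skew is unknown. In both genotypes, count green-only and double-positive cells by region, using individual confocal sections that reveal dim red signal.
2. If the double-positive cells are epicardial, repeat the sort and keep them. This is the essential change. Gate live singlets against nonfluorescent and single-color controls, and log each pool's double-positive fraction.
3. Trim away outflow tracts before dissociating. Match ventricular coverage where feasible, confirming that the selected mutants remain affected.
4. Verify high postnb and aldh1a2 and low sarcomeric transcripts relative to cardiomyocytes, then rank the candidates again.

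Meanwhile, treat your existing libraries as a partial view of the ventricle that is probably weighted toward the outflow tract.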